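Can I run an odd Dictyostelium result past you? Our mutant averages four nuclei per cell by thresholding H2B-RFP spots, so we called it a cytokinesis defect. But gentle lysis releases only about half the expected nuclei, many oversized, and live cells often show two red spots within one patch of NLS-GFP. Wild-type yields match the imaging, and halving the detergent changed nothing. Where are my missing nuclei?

They probably aren't missing. I think you're counting two chromatin masses inside one nucleus as two nuclei. Four spots in about two envelopes would explain the halved yield, the oversized nuclei and the shared NLS-GFP patches.

There are three possibilities worth separating, likeliest first:

- Nuclear division is incomplete. Dictyostelium keeps its envelope through mitosis, so chromosomes can separate without the nucleus splitting. Expect one envelope around two masses, each with roughly a normal nucleus's DNA.
- Thresholding is splitting one enlarged or lobed nucleus with uneven chromatin. The count will then shift with the threshold, and the spots will join up in 3D.
- Separate nuclei are tightly paired and isolate as one particle. Each will have its own complete envelope.

Selective loss during lysis is less likely, given that halving the detergent changed nothing.

Start by recounting your existing images, segmenting on NLS-GFP and recording red spots per green compartment. Exclude mitotic cells, because the reporter leaks out during mitosis. If you get about two compartments per cell, the numbers are reconciled.

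Next, take confocal z-stacks with an envelope marker such as NE81 or Sun1, and stain the released nuclei with DAPI to see whether the big ones contain two masses and extra DNA. Use wild type as the standard, remembering that growing cells are mostly in G2. If the boundaries remain ambiguous, bleach the GFP over one spot. Loss over its partner within seconds, while other nuclei stay bright, shows shared nucleoplasm.

To see how they arise, film both reporters through mitosis under a thin agar overlay, every 15 to 30 seconds at low light. That distinguishes failed separation from later fusion.

I'd hold off on calling it simply a cytokinesis defect, although two true nuclei per cell could still mean one is present. Compare corrected counts with wild type grown identically, since axenic cells often become multinucleate in shaking culture anyway.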